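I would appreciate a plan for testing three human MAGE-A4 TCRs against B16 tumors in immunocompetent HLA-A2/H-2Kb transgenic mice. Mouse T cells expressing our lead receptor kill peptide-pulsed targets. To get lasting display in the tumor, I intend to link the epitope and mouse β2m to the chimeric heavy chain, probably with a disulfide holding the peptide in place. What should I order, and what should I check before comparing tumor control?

Change the design to human β2m, native tyrosine 84 and H74L before ordering. With mouse β2m, this chimeric single-chain trimer can give no response from a proven TCR, with either the disulfide trap or Y84A. Attaching the peptide does not ensure recognition.

From the N-terminus, join the human β2m leader, your epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored heavy chain. Use HLA-A2 α1 and α2 with H-2Kb α3, which engages mouse CD8. Count positions 74 and 84 from the mature heavy chain. Order an irrelevant-epitope twin too.

Then work through these checks.

1. Test each T-cell product on pulsed cells expressing the untethered heavy chain, pretreated with IFN-γ if HLA is low. This distinguishes a faulty receptor from a faulty construct.
2. Stain for human β2m to confirm surface expression.
3. Pilot killing and cytokine release against both trimers. Include undiluted supernatant, as there may be little above background.
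4. If recognition fails, vary the β2m species and groove substitutions separately, selecting by specific T-cell response.
5. Include a barely binding TCR in each tumor line you use, because abundant tethered antigen can flatter weak receptors.
6. Compare engineered and parental tumor growth in your transgenic mice. Human β2m need not provoke rejection, but confirm this before treating.

Coexpressing whole antigen with the heavy chain is an unreliable fallback, even with a ubiquitin tag, possibly because mouse cells process or load some epitopes poorly.

Support for this design is limited to one epitope and one TCR family, so validate it for MAGE-A4. It is not known which change restores recognition. H74L might be unnecessary, and position 84 variants might work with human β2m. You will also need a separate assay for natural processing.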